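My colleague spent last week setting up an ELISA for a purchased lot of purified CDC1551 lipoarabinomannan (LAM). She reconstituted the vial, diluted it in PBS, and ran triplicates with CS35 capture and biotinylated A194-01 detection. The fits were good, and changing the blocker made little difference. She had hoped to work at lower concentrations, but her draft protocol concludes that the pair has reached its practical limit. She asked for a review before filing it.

Her curves describe native LAM, and the same antibodies can probably do considerably better. Roughly a third or more of the arabinan termini carry succinate in the region these antibodies recognize. Such esters likely prevent binding, whichever blocker she uses. After mild alkaline deacylation, she should expect a plateau at about 8- to 10-fold lower concentration. I recommend the following work.

1. Divide the stock in two. Add an equal volume of 0.5 N NaOH to one half, giving 0.25 N.
2. Hold it at 37 °C. Two hours is only a conventional choice, so sample at 30, 60 and 120 minutes and adopt the earliest time that gives the whole shift.
3. Neutralize with equimolar acid and desalt. Take the other half through the same handling with acid and base mixed beforehand.
4. Measure recovered carbohydrate and equalize the concentrations.
5. Coat wells with CS35 at 10 µg/mL, then block with 1% BSA.
6. Prepare twofold series in PBS from about 12.5 ng/mL, with three or four extra low steps for treated LAM. Extend any series that misses its baseline or plateau.
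7. Incubate for 90 minutes at room temperature. Apply biotinylated A194-01 at 250 ng/mL and then streptavidin-HRP, washing between additions, and develop.
8. Fit the curves and report the ratio of native to deacylated EC50. Obtain each detection limit independently from the blank mean plus three standard deviations.
9. If nothing shifts, recheck recovery. If material allows, confirm loss of the succinate proton NMR signals near 2.4–2.6 ppm.

She should not substitute directly coated LAM as a quick test. Base also strips the anchor's fatty acids, which probably hold LAM on polystyrene, so that format makes a useful treatment look damaging. Antibody capture incurs no net penalty. Removing mannose caps with α-mannosidase is a poor substitute, since it does not improve CS35 signals on coated LAM and is untested in the sandwich.

Her protocol should limit the claim to this pair and culture-derived LAM in buffer, as urine and serum remain unproven. It should also note that aggregate dispersal may contribute, and that the treatment is unsuitable whenever binding requires the anchor or an ester-containing epitope.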